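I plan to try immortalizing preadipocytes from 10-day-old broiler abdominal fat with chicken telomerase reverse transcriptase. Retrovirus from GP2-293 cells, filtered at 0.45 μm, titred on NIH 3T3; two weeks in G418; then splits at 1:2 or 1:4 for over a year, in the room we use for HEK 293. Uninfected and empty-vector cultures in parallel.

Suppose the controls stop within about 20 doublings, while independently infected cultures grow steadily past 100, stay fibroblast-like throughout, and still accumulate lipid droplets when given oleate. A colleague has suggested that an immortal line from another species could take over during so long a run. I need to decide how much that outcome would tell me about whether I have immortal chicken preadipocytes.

The telling detail is the growth rate. Around 100 doublings in a year or more is roughly one every three to four days. HEK 293, GP2-293 and NIH 3T3 double about daily, so a takeover would show as a marked, lasting acceleration, with cultures split 1:4 needing another split in about two days. Steady growth at the slower pace fits that poorly.

The possible routes are also weak. The 0.45 μm filter holds back producer cells, and any carryover would threaten the empty-vector cultures equally. The 293 lines form epithelial-like patches that would be conspicuous among fibroblast-like cells. NIH 3T3 could pass on appearance, would resist G418 after titring, and can store oleate, so the droplets do not establish species. But those cells would still have to enter each independently infected culture, miss every control, and then grow unusually slowly. Non-dividing controls would be especially easy for an invader to overrun.

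Takeover is therefore an unlikely explanation for this outcome. Repeated growth past 100 doublings, against controls stopping near 20, would be strong evidence that chicken telomerase reverse transcriptase had immortalized my preadipocyte cultures, with their morphology and oleate response retained. I will go ahead as planned, log doublings at each split and freeze early stocks. A species PCR when banking the lines will document their identity, as for any new line, and I would expect it to read chicken.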